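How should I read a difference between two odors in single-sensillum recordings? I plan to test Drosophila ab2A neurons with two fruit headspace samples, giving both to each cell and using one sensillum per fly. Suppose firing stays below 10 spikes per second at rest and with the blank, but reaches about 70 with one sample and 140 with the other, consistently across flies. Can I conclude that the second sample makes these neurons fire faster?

Yes, provided the paired comparison supports it.

Electrode recordings need extra support when a conclusion depends on neurons being silent near threshold. In a fly glomerulus, imaging the converging terminals can reveal a weak response that averaged single-cell recordings miss. Your responses, at 70 and 140 spikes per second, would both be far above baseline. You are also asking about spike rate, which the electrode measures directly.

The ordinary analysis is all you need.

1. Fix the response window before looking at the results, for example the 500 ms after odor reaches the antenna. Use an equally long baseline window just before the stimulus.
2. Give both samples and the blank with the same airflow and pulse duration. Balance their order across flies, and let firing return to baseline between presentations.
3. Separate the large A spikes from the smaller B spikes. Inspect the raw traces, because spike amplitude can shrink during rapid firing and confuse the sorting.
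4. For each trial, subtract the baseline count from the response count and divide by the window length in seconds. Subtract the corresponding value for the blank.
5. Average repeated presentations within each neuron. Then subtract its response to the first sample from its response to the second, giving one difference per fly.
6. Plot those differences and calculate their mean. The 95% confidence interval is the mean ± t × s/√n, where s is their standard deviation, n is the number of flies, and t is the two-sided critical value with n − 1 degrees of freedom.

The comparison applies to the samples as delivered, since they may differ in both composition and concentration. If the interval lies above zero, conclude from the recordings alone that the second sample drives faster firing.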